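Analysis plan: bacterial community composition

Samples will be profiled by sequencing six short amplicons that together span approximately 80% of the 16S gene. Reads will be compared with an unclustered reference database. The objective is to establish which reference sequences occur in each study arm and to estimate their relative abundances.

Resolution will be calculated before sequencing. Panels of this kind greatly shrink groups of indistinguishable sequences, but uniquely identify only about 40% of entries in unclustered May 2013 Greengenes, so best hits would overstate precision. We will run in silico PCR using our primers and database, retain the bases read, group entries identical across regions and count those left alone. That count will determine which sequence-level comparisons are planned. Abundances will be fitted jointly and compared between arms by group, each reported with its ambiguity, the exponential of Shannon entropy.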